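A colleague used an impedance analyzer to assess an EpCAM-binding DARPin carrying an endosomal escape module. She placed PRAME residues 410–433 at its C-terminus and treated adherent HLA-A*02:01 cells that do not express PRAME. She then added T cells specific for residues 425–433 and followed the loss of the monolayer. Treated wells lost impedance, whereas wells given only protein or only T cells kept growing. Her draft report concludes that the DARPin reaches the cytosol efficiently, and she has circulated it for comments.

Stopping a fusion at the epitope's final residue is the customary way to spare the cell a cleavage, but it discards the very step that makes the assay specific for the cytosol. An epitope with a finished C-terminus can load surface HLA while attached to its carrier. T cells kill those targets too, and an impedance trace cannot distinguish the routes. Neither of her controls addresses this.

The essential revision is to extend the PRAME segment to about 446–449, leaving 13–16 native residues after the epitope. That blocks loading from the medium and obliges the proteasome to generate the correct end. She should retain her 15 upstream residues, since an epitope joined directly to a glycine-serine linker may go unpresented. She should also avoid tails of six or fewer, which appear to be removed too poorly to allow presentation.

The length guidance comes from a single epitope on an antibody, so a DARPin needs its own screen. I suggest tails of 7, 10, 13 and 16 residues at 0.2–1 µM. One set of targets should receive each protein for 3 hours at 4 °C, and another for 18 hours at 37 °C, with washing before T cells are added. She should adopt the most active fusion that sensitizes only the warm set.

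Next, she should confirm that killing drops to background when the escape module is disabled, and when the targets carry the right HLA but no EpCAM. Deleting the peptide transporter TAP should markedly weaken presentation.

Finally, inhibitors of the proteasome, ERAP1 and ER-to-Golgi traffic should each remove nearly all activation while preserving the response to pulsed minimal peptide. A partial drop would suggest mixed routes. For this step she must measure interferon-gamma, because drug toxicity also lowers impedance. Until then, her report shows only that the fusion sensitizes cells to killing.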